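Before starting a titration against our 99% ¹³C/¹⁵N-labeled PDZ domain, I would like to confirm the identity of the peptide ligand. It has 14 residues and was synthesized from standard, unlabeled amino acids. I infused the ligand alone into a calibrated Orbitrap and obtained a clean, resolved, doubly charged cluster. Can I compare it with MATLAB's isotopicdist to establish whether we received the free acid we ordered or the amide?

Use isotopicdist with its default abundances, just as you propose. Its peak positions become suspect when the abundances are edited to approach complete ¹³C and ¹⁵N labeling, and a direct centroid calculator is then the safer choice. Here, however, the labels are all in the PDZ domain, and the molecule you measured is an unlabeled peptide.

Write out the elemental formula for each candidate, taking account of any N-terminal modification, and generate both patterns. Convert each neutral mass M to the doubly protonated position using m/z = (M + 2 × 1.007276)/2. Then normalize the tallest peaks and lay each prediction over the spectrum.

The acid is 0.984 Da heavier than the amide, which gives a separation of about 0.492 in m/z. Because that is close to one isotope spacing, take care to identify the first peak of the cluster and compare the relative heights as well. If the positions match the acid within your instrument's normal tolerance, and no peak appears at the amide's monoisotopic position, proceed with the titration.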